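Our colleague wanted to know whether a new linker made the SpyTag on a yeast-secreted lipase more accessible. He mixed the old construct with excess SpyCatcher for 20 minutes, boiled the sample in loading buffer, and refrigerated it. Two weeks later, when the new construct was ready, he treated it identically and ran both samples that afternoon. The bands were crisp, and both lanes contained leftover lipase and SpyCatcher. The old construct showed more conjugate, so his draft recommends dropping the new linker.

This gel cannot support that recommendation. Sharing a gel was meant to make the comparison fair, but it gave one sample two extra weeks with both reactants present. Coupling can apparently continue after boiling in SDS, possibly through refolding of some SpyCatcher. The old construct's advantage could therefore have arisen in the refrigerator, and conjugate formed there would look just as crisp.

He should record the old construct's figure as an upper bound. Another boil will not remove covalent product. Nor can he scale the number down: an error approaching twofold is plausible, but the supporting evidence is slight, and nobody can tell him the error for his storage conditions.

I recommend the following repeat.

1. Prepare the gel first, with lanes for equally loaded, unreacted samples of each lipase.
2. Start replicate reactions of both constructs so that they reach 20 minutes together.
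3. Add SDS buffer, give them five minutes at 95 °C, and begin electrophoresis straight away. This is the essential change.
4. For each construct, divide the unshifted band's intensity by that of its unreacted control and subtract the result from one. Compare these coupled fractions.

If the proteins cannot be ready together, he should run a fresh gel on each day, carrying the same unreacted reference on both.

Should he want to keep boiled samples in future, he needs two checks. He should split a partial reaction and compare an immediate run with one after the full storage period, including any warming. He should also denature lipase and SpyCatcher apart, mix them at working concentrations, and examine that mixture before and after identical storage. Storage is acceptable only if the split samples differ by no more than replicates do and the separately denatured proteins yield essentially no conjugate.

Until the repeat is done, both linkers should stay under consideration.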